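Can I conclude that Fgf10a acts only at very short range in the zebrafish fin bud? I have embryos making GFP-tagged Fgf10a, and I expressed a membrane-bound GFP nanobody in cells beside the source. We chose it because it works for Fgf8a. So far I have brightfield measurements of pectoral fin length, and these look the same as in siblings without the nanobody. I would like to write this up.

Unchanged fins can arise either because spreading is dispensable or because the nanobody never caught the ligand. Length measurements cannot separate the two. A trap that holds one protein may miss another bearing a compatible tag, as happens with the worm FGF EGL-17, so its record with Fgf8a does not settle your case.

First image GFP on the nanobody cells and on the equivalent cells in siblings. If nothing extra accumulates, try the ligand's receptor as the binder. Choose the right splice form, which for FGF10 is generally FGFR2b, and express it with a separately translated membrane marker in nearby cells that normally collect no ligand. Confirm that they now collect it. Then quantify ligand on target cells at matched stages and distances from the source, and only afterwards interpret fin length.

Expect incomplete effects, as the equivalent worm sink misplaces only about half its target cells. I cannot promise it transfers to fins, so those imaging checks are essential. Also inspect the expressing tissue, because an intact receptor may signal or bind other FGFs.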